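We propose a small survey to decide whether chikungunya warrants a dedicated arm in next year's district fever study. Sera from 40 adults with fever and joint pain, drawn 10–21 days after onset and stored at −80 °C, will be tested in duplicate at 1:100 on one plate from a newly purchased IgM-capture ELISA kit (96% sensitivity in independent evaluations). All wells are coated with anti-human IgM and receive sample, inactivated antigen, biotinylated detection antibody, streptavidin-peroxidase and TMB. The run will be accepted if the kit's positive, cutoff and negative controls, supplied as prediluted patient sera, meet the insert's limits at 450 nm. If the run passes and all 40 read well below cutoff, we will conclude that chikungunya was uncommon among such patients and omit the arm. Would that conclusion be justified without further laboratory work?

A plate of negatives makes us ask whether real cases could have been missed while the controls passed. Sampling very early would precede IgM, and sampling many months later could miss it as it wanes. At 10 to 21 days we are comfortably between those limits, and storage at −80 °C preserves antibody well.

Could the new kit have dead antigen or conjugate? The positive and cutoff controls are patient sera in the same anti-IgM wells, so their signal requires capture, antigen, detection antibody, enzyme and substrate all to work. A failure in that chain would fail the run.

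The controls do bypass our dilution step. Far too much dilution would leave capture sites empty, while concentrated serum adds competing IgM along with specific IgM. With a typical total IgM of 1 mg/mL, 1:100 gives about 10 µg/mL, ordinarily enough to fill those sites. Signal then depends mainly on the fraction of IgM that is specific, so modest pipetting errors would not push positives well below cutoff. Standard washing removes excess antibody and serum biotin before detection, making a hook effect or biotin interference implausible. Cross-reactions with related alphaviruses would add positives, so they cannot explain an empty result either.

That leaves sample size. With no positives among 40 and 96% sensitivity, our one-sided 95% upper limit on prevalence is about 7.5%. If one patient in ten had chikungunya, we would see none only about 2% of the time. This supports calling it uncommon in the population and period sampled, although no further assay of these sera could exclude an outbreak next year.

So yes, we can be confident in that conclusion without further laboratory work, and omit the arm as proposed.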